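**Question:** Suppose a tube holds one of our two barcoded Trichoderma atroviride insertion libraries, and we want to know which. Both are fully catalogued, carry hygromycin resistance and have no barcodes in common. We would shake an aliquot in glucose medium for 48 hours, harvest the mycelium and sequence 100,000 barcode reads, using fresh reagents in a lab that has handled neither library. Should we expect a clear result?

**Best answer:** Stray amplicons are the usual worry, but that lab has none from either library.

You are, however, sampling a mixture after its members have grown without separating and remixing. In this fungus, chance differences between germlings probably come to dominate the biomass, and replicate fitness scores from liquid barely correlate. That is why fitness screens should default to agar and newly formed conidia.

For this to mislead you, your answer would have to depend on the mutants' proportions. Your catalogues don't overlap, so whichever germlings prosper, their barcodes identify the same library. Expect an unambiguous match. Shake the culture as planned, extract DNA from the mycelium, and compare the reads with both lists.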